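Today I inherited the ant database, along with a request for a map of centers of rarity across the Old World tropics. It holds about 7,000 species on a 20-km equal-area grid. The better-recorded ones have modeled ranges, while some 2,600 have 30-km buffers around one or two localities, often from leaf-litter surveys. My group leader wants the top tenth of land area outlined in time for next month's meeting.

My first instinct is to sum 1/A, but I don't believe the area A for those 2,600 species. An ant from one litter sample gets 2,827 km² even if it really lives across 100,000. That inflates its weight at the site about 35-fold, and a thorough survey could stack dozens of such ants together. I'd be outlining people's fieldwork.

Could I drop them? That would discard real endemics too. Could I floor the area at two buffers? That only halves the excess. The correction has to reach the range sizes these ants might actually have.

So I'll keep them all and use **1/(A + c), beginning with c = 60,000 km²**, about twenty times a buffer. A one-site ant then counts 2.5 times as much as a 100,000-km² ant and 17 times as much as a million-km² ant, so rarity still matters.

I'll total the weights by cell and outline the top tenth six times, at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Nudging a small constant would just reproduce the same specks. I want the lowest value at which buffer-sized islands around survey sites mostly go, while compact mountain centers with good documentation stay. If those vanish, I've drifted too close to plain richness. The 60,000 figure rests on visual judgment, with no validation against true ranges, so I'm prepared to end up lower. I'll list the centers that come and go.

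Then I need to see how much effort still shows through. I'll set the map beside smoothed record density and train a random forest on log rarity, using density, climate, elevation, realm and vertebrate rarity, with spatial cross-validation for tuning. Predicting with density fixed at its maximum will suggest which centers might survive even sampling. I should warn the group that a sizable share, perhaps a third of the area, could drop out. Newly predicted centers go on our fieldwork list.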